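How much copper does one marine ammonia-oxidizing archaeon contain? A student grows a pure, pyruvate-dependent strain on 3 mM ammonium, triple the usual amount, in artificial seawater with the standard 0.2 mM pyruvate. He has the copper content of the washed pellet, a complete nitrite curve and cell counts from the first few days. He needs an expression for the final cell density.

Regrow with pyruvate at half the ammonium or more, here 1.5 mM, and count at harvest.

To see why, let N be nitrite formed and Y the early yield, so density is X = X₀ + YN. Oxidation also generates peroxide, consuming kN of the pyruvate supply P. Protection therefore ends at N = P/k. Beyond that, X can stall while N rises, so the formula overstates cells and understates copper per cell. Oxidizing all the ammonium A with protection requires P ≥ kA. Taking k = 0.5 is a provisional allowance from *Nitrososphaera viennensis*, which the harvest count checks.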